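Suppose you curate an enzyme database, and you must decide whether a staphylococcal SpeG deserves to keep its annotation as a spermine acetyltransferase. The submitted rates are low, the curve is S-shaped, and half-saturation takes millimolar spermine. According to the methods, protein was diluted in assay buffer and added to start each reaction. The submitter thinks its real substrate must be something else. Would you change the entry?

I would wait, because that protein met spermine only when the clock started. SpeG binds polyamine between its subunits as well as at its active site, and prior exposure seems to ready it for work. Without that exposure, you may see only about a thousandth of its efficiency, along with an S-shape that primed enzyme lacks. You could discard the right substrate over a pipetting habit.

Here is what you request. Have them store the protein with 4 mM spermine and make the working dilution in 0.4 mM. They should pre-incubate it at every test concentration, counting carryover, until waiting longer changes nothing. Only then should they add acetyl-CoA and measure the first tenth or so of the reaction.

Fit v = Vmax·Sⁿ/(Kⁿ + Sⁿ), with S as spermine concentration. For primed staphylococcal enzyme, expect n near one and half-saturation, K, in the tens of micromolar.

Ask for an unprimed control in the same conditions too, since the mechanism is unproven and detergent or temperature could contribute. Neither curve tells you which state cells contain, but now you can judge what the enzyme is capable of.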